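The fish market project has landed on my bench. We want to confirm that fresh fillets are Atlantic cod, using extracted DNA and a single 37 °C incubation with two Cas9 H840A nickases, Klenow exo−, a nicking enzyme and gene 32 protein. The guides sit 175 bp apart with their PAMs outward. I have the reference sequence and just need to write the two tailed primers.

I cannot trust a melting temperature calculated across the whole binding region. The far Cas9 seems to block Klenow, so each initial copy will lack the far flap sequence. The returning primer must grip it solely by its 3′ overhang, while gene 32 protein loosens the pairing. After the tail and 16 flap-binding bases, which need little tuning, I will therefore extend each primer inward until the extra bases alone exceed 50 °C by nearest-neighbor prediction. That empirical target usually means 15–25 bases. With only a few, I risk merely linear copying.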